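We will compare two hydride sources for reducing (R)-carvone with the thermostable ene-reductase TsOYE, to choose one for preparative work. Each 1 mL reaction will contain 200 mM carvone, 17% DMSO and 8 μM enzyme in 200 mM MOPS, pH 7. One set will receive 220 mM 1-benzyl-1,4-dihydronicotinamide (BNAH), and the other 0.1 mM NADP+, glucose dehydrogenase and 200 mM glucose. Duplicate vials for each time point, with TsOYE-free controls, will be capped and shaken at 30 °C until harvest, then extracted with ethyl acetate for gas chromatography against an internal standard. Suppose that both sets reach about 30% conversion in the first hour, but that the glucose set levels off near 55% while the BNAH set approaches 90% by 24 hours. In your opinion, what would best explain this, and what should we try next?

I start with what the GC sees, which is extractable carvone and dihydrocarvone, with no indication of why turnover stopped. Evaporation or poor extraction could mimic conversion if I counted only carvone loss, and BNAH or the dehydrogenase preparation might give background reduction. But the vials are capped, and without real TsOYE catalysis the controls would show the same changes. If they are blank and product balances substrate loss, I believe the numbers.

If BNAH were not the better donor at all, could I still see this pattern? The matching first hour suggests that something deteriorates later. Each glucose-driven turnover makes gluconolactone, which hydrolyses to gluconate and releases one net proton. MOPS has a pKa near 7.2, so at pH 7 only about 80 mM is in the basic form. Reaching 55% conversion generates 110 mM acid, enough to exhaust it and bring the pH to roughly 4 to 5. There the dehydrogenase works poorly and NADPH decomposes quickly. The dehydrogenase could instead be dying in DMSO and carvone, but the plateau falls just where the acid balance predicts.

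BNAH does the opposite, consuming one proton per reduction. At 90% conversion that is 180 mM against about 120 mM of protonated MOPS, so those vials should turn alkaline. That helps preserve BNAH, although it could epimerise the dihydrocarvone.

My best explanation is therefore that the glucose set acidifies itself to a halt, and the comparison does not yet show that BNAH is superior. I would measure the pH of both sets at harvest, then neutralise a stalled glucose vial, adding fresh NADP+ and dehydrogenase if it does not restart. Next I would repeat both at a controlled pH of 7, titrating the glucose reaction with base and the BNAH reaction with acid, using a slight glucose excess. I expect the glucose system to pass 55% comfortably, and would then choose on yield, diastereomeric purity and cost.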